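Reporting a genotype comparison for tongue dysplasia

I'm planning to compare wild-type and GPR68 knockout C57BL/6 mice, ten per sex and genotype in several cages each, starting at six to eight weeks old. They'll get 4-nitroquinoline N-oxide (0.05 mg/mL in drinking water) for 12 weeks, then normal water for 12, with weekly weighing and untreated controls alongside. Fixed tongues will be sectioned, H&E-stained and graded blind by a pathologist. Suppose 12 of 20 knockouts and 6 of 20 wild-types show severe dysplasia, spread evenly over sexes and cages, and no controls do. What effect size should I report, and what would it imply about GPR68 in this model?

Severe dysplasia occurs in 60% of knockouts and 30% of wild-types. Suppose that attributing this to GPR68 later proved wrong, despite clean controls and blind grading. The error would have to lie in something that differs between genotypes and matters only under treatment.

One candidate is dose, since each mouse sets its own exposure by drinking. Untreated controls cannot reveal a difference in carcinogen intake, and weekly weights would catch only gross changes. However, doubling the incidence would probably require a substantial, sustained excess in drinking, and nothing given suggests that the knockouts have one. The even spread across cages also argues against a faulty bottle. Weighing bottles would document exposure cheaply, but unequal dosing is not the likely explanation.

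A second candidate is genetic background, because separately maintained colonies can differ in susceptibility without developing spontaneous lesions. With both groups on C57BL/6, a twofold effect from this source is unlikely unless the substrains differ or backcrossing was incomplete. Littermates would largely remove the concern.

The likeliest route to a wrong answer is simply the small count. Two fewer affected knockouts and two more affected wild-types would shrink the gap from 30 points to 10, and the two-sided Fisher exact p-value is about 0.11.

The report should therefore give 12/20 versus 6/20, a risk ratio of 2.0 (approximate 95% confidence interval 0.94 to 4.3), and an absolute difference of 30 percentage points (approximately −1 to 54). The odds ratio of 3.5 should not be described as a fold increase in risk. The result suggests that GPR68 protects against severe carcinogen-induced tongue dysplasia at 24 weeks, although the interval still includes no effect. A whole-body knockout would not identify the cell type or mechanism responsible.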